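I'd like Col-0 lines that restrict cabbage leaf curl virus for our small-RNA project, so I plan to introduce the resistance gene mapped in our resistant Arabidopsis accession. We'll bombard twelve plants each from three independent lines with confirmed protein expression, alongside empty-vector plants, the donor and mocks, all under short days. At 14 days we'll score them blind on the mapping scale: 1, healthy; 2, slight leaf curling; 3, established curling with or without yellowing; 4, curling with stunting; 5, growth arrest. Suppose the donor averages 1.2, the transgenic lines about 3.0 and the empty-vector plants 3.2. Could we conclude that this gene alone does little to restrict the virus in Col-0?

What I would have is a score for leaf shape and plant stature, while the claim is about how much virus the plants carry. I need to decide whether 3.0 against 3.2 could arise even with substantial restriction.

Failed inoculation is not the explanation, since the empty-vector plants become diseased. Three independent lines with confirmed protein make silencing or an unlucky insertion unlikely. Blind scoring and shared short days deal with observer and environmental bias, and the mocks should expose curling from bombardment itself. The donor's 1.2 shows that the resistant phenotype is detectable under these conditions.

The scale bothers me more. A score of 3 covers established curling with or without yellowing, so a green, curled plant with little virus scores the same as a yellow, curled plant full of it. Geminivirus proteins disturb leaf development, and a modest amount of infection in young tissue could be enough to produce curling. If the gene cut viral DNA tenfold and abolished yellowing, but left enough virus to curl Col-0 leaves, I could get just these averages. I don't know that it does, but both groups sit in the category that would hide it.

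Does mapping with this scale rescue the inference? It shows that the locus affects symptoms in the mapping population, where other donor alleles may have helped. It does not calibrate score against viral load in Col-0. Nor does the nearly healthy donor tell me what partial restriction would look like.

I could conclude that the gene alone does little to prevent curling at 14 days, but calling it ineffective against the virus risks discarding the very lines the project needs. I would measure viral DNA by qPCR, normalized to a host gene, in matched, newly emerged, unbombarded leaves from these same plants, and conclude that there is little restriction only if the transgenic loads are close to the empty-vector loads.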